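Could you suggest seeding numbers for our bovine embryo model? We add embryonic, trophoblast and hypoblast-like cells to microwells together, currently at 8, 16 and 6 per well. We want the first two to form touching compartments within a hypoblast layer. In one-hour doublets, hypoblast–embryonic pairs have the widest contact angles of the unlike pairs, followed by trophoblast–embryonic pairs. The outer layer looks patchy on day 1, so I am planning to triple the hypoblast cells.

Hold off on tripling them. Your angles suggest that hypoblast outcompetes trophoblast for the embryonic surface. While scarce, it leaves room for trophoblast to attach. When plentiful, it can enclose the embryonic cluster first, with no change in adhesion.

Keep the other inputs fixed and try 3, 6, 9 and 12 hypoblast cells. Stain all three lineages on days 1 and 3. Accept early patchiness, and choose a dose that preserves embryonic–trophoblast contact and eventually covers both compartments. This reasoning comes from mouse cells, and results across labs are mixed, so let that series decide.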